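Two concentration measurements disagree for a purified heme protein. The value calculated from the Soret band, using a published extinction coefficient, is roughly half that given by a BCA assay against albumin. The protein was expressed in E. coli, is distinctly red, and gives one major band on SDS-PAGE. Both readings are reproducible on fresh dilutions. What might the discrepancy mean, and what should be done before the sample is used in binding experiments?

Most likely only about half of the protein contains heme. BCA counts all the polypeptide, whereas the Soret band reports the holoprotein, and overexpression often outruns heme synthesis in E. coli. A half-loaded sample still looks red and gives one band.

The quickest check is to compare the Soret/A280 ratio with the published value for fully loaded protein. A much lower ratio supports incomplete loading. A normal ratio points to BCA error from the albumin standard or reducing agents, so repeat it after desalting. If the Soret position or shape differs, the coefficient may describe another oxidation or ligation state. A pyridine hemochrome assay settles this by measuring heme independently.

If loading is low and the protein binds heme b, add fresh hemin, dissolved in dilute NaOH, in steps of 0.1 to 0.2 equivalents until the bound Soret peak stops growing. Remove excess and aggregates by gel filtration, then recheck the ratio. Failing that, express again at 20 to 25 °C with 0.5 mM 5-aminolevulinic acid and less inducer. A c-type cytochrome instead needs its maturation genes co-expressed.

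Hold off on binding experiments until this is resolved, because a twofold error distorts stoichiometry and apoprotein may bind differently. For ligands that bind the iron, use the heme concentration and report the occupancy.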